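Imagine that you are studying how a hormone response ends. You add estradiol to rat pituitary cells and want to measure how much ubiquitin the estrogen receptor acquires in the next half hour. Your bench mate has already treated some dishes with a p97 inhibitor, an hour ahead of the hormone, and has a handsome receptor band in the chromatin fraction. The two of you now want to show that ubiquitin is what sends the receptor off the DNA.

Ask yourselves where the new ubiquitin will come from. Cells keep a limited free pool and replenish it largely by recycling. Stop p97 or the proteasome for an hour, and much of that pool may be stuck on other proteins when the hormone arrives. You could have more receptor on chromatin with less ubiquitin on it.

That explanation is inferred from the suppression of two UV responses in human cells. Not every laboratory sees the same thing, so you must find out for your receptor.

Begin with hormone alone and take several early harvests. Denature the lysate, digest the DNA with nuclease, pull down the receptor, and find when its ubiquitin signal peaks.

Do you still want the drug? Then set up three arms: vehicle, drug beforehand, and drug together with hormone. That third arm is an educated guess, and it earns its place only by doing better than vehicle. Give every arm a hormone-free partner. For each lane, take ubiquitin over recovered receptor, and rescale so that hormone-free vehicle equals one. Then look at free ubiquitin and at a second inducible substrate. If both have dropped, suspect the supply.

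Now, what about function? Put either the normal receptor or a version that resists ubiquitylation into knockout cells. Make sure that the mutant still binds hormone, DNA and its partners, and that other proteins are ubiquitylated normally. Measure how long each version stays on chromatin. Afterwards, add the inhibitor to the mutant, which exposes what else the drug does. An empty knockout cannot tell you that, because it also loses the events downstream of the receptor.

And do keep the bottle. It remains useful for blocking extraction and for collecting conjugates that form continuously.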